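A pharmacologist who implants infected catheter pieces under a mouse's skin expects an injected antibiotic to reach them. But tissue plugs the intact tubes, probably sheltering the bacteria, and a useful drug can look worthless. Splitting the tubes lengthwise beforehand gives it a fairer test.

A chemist digesting coarse cellulose can similarly find too little glucose, probably because acid is slow to enter the dense particles. Grinding and a longer soak recover more. Both investigators think that they are measuring the contents, while the packaging helps to set the result.

Carry that thought into genetics.

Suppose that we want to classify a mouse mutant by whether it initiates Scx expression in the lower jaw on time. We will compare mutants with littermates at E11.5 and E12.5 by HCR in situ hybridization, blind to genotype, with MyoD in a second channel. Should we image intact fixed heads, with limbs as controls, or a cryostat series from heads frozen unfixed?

An intact specimen asks our reagent to travel inward, and wherever that travel is restricted, a little target looks like none. Think of the head as the unsplit tube and the probe as the drug. Even in normal jaws, whole mounts miss Scx at E11.5, probably because of poor access. Both genotypes could therefore look blank early and positive later, and we would overlook a real delay. We would also wrongly place Scx after MyoD. Stained limbs cannot vouch for the jaw, and adding probe doesn't rescue it.

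Take the cryostat series. We can't grind our sample, because position matters, but we can slice it. Collect 12–20 µm fresh-frozen sections through the entire jaw and fix them for 15 minutes in cold 4% paraformaldehyde. Put Scx in a channel with little autofluorescence. Then compare several morphologically matched embryos of each genotype at constant settings, adding younger stages if both are already positive.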